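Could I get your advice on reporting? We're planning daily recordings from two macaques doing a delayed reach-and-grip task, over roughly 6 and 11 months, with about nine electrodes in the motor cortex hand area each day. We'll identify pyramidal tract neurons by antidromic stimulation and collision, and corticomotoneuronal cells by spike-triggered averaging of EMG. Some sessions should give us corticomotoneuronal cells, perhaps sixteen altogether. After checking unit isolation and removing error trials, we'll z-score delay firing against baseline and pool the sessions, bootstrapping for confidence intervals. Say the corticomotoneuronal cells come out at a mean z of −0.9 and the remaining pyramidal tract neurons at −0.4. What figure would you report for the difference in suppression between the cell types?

The number begins as spikes, which can be lost through drift or assigned to a neighbouring unit. Isolation checks limit both errors, and collision ties each unit to a pyramidal tract axon. Antidromic sampling leaves many small, slow cells behind, but does so for both groups.

Spike-triggered averaging then divides the sample. Cells with weak connections, or connections to unrecorded muscles, fall among the remaining pyramidal tract neurons. This would tend to dilute a real difference, and mainly means that the comparison concerns identified corticomotoneuronal cells.

Pooling could next turn session differences into apparent cell differences, since only some days yield corticomotoneuronal cells. To explain the whole gap, those days would need to deepen suppression by about 0.5 z, more than doubling that of the other neurons. That is unlikely with the same practised task, the same hand area and error trials removed, while z-scoring absorbs much of the variation in baseline rate. Finding these cells on a given day depends largely on which neurons the electrodes happen to meet. Any pyramidal tract neurons recorded alongside them offer a convenient check, but nothing described suggests a bias of that size.

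The figure to report is therefore −0.9 − (−0.4) = −0.5, meaning that delay suppression is 0.5 z units greater in identified corticomotoneuronal cells. It should be accompanied by both means, the cell counts per monkey and the bootstrap 95% confidence interval for the difference, which cannot be derived from the means alone.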